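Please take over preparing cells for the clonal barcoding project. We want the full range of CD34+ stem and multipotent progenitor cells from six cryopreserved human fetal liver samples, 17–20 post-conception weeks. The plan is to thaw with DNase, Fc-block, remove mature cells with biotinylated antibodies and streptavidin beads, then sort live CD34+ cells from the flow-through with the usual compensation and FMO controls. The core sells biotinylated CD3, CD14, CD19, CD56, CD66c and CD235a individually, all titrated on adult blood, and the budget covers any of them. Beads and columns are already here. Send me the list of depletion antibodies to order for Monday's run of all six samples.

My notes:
Whatever sticks to the column never reaches the sorter, and a progenitor removed there would later look like a clone type that fetal liver simply lacks. Compensation and FMOs on the flow-through cannot expose that loss. With all six samples going on Monday, each antibody needs to be safe on fetal progenitors, which titration on adult blood does not establish.

CD235a does most of the useful work, because liver at this age is dominated by erythroid cells. Strong glycophorin A expression follows erythroid commitment, so I am comfortable keeping it. The erythroid load might exceed the adult titration, but incomplete depletion only lengthens the sort. CD19 will remove some CD34+ cells, since fetal liver contains plenty of B progenitors, but those are committed and fall outside our target. CD3, CD14 and CD56 likewise mainly mark differentiated or lineage-restricted cells, and the Fc block limits nonspecific capture.

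CD66c is the one that gives me pause. It looks like a substitute for the usual granulocyte marker CD66b, but it is a different protein, CEACAM6, with broader expression that extends into CD34+ progenitors. I cannot assume that it spares multipotent cells in fetal tissue, and streptavidin beads can retain even modestly labelled cells. I do not know how many we would lose, so this is a risk rather than an established loss. Still, the benefit is small: mature granulocytes are scarce in liver at this stage, survive freezing poorly, and will be excluded by the live CD34+ gate anyway. Leaving it out costs a little sorting time, while including it could bias every donor in the same direction.

I will send the order as biotinylated CD3, CD14, CD19, CD56 and CD235a, with a line explaining why CD66c is omitted. I am fairly confident those five preserve the range we want. On Monday I will keep the bound fractions on ice until sorting finishes, so that unexpectedly poor CD34+ recovery remains recoverable.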